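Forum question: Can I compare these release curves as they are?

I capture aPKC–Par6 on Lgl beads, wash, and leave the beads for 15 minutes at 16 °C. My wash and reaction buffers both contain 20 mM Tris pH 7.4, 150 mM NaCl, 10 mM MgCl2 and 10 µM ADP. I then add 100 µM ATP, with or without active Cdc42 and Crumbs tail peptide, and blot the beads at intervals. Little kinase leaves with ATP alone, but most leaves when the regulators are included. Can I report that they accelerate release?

Best answer: Yes. Such comparisons mislead when washed complexes behave as though their nucleotide pocket is empty. ATP then releases the kinase rapidly by itself, skipping the slow ADP departure that the regulators appear to accelerate. Your beads, however, sit in Mg-ADP throughout, and your slow ATP-only curve shows that the complex is properly stalled. Go ahead with the ordinary analysis. Divide kinase signal by Lgl signal, normalize to time zero, and compare the early slopes with and without regulators. Your protocol needs no extra step.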